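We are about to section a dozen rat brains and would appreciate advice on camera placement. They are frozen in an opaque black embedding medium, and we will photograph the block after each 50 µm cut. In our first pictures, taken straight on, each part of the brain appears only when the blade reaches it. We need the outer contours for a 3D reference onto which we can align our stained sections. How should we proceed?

A block photograph represents a single plane only if material below the cut contributes little to it. Translucent paraffin breaks that condition. There, you would isolate the surface with a polarizer at Brewster's angle, then move the light a few degrees off to recover tissue contrast from under the knife marks.

Your medium is opaque and hides the brain until it is exposed, as your first pictures indicate. Keep photographing straight on. An oblique view would add foreshortening without improving these outlines.

Mount the camera rigidly, square to the face, and light the block evenly from both sides. Fix the focus, exposure and white balance, and photograph a scale in the cutting plane. Clear away frost and debris, then take each picture with the block at the same stopping position. Record any lost sections so that the numbering remains correct.

Segment the pale brain from the black surround, correct any frame shifts, and stack the masks at 50 µm spacing. After checking the contours in orthogonal views, register each stained section to its own photograph.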